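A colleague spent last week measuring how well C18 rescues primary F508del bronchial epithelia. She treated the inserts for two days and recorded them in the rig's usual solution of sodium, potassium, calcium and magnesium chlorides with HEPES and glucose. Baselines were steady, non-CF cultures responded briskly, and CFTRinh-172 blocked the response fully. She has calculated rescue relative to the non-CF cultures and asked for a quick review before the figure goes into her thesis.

Repeat the recordings with phosphate on both sides before finalizing the figure. Her solution contains none, and C18-rescued F508del current is smaller under that condition. Non-CF current is not detectably affected, so her percentage is probably too low. None of her quality checks could have revealed this.

The replacement solution should contain 1.24 mM K₂HPO₄ with 2.4 mM KH₂PO₄, and KCl should be cut to offset 4.9 mM potassium. She must retain apical sodium, on which the effect depends, and use amiloride to silence sodium channels. Calcium should come from its own stock, and the finished bath should be clear and at pH 7.4 at 37°C.

She should record C18, vehicle and non-CF inserts in that bath, then express each mutant group's CFTRinh-172-sensitive current as a percentage of the non-CF value. Because published support is slim, matched inserts without phosphate, at the same potassium, chloride and pH, would usefully show how much it matters in her cultures.

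The original data can stay in the thesis if labeled as phosphate-free. They should not be scaled up by a borrowed factor.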